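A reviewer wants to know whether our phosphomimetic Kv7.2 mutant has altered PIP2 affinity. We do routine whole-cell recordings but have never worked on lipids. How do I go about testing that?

Raise PIP2 in one set of cells and deplete it in another, since depletion alone can give the wrong direction.

First, measure current density at +40 mV with and without coexpressed PIP5 kinase, keeping channel DNA and subunit ratios constant. Raising PIP2 should boost a low-affinity mutant proportionally more than wild type, and works even if mutant currents are very small. Check surface expression, as incomplete rescue could reflect defective trafficking or conduction as well as very weak binding.

In separate cells, coexpress the zebrafish voltage-sensitive phosphatase, Dr-VSP. It depletes PIP2 during strong depolarization, so you can do this with your usual whole-cell setup. Compare wild type and mutant on the same days, using a fluorescently marked VSP and 3 to 5 mM MgATP in the pipette to support resynthesis.

Measure current at -20 mV, where VSP is largely inactive, step to +100 mV for durations from about 50 ms to two seconds (longer if needed), then return to -20 mV. Allow a minute between trials. Plot the fraction of current remaining against pulse duration, and fit recovery after a fully depleting pulse. Aim for ten or more cells per construct across three transfections, and include catalytically dead VSP to control for the depolarization itself. Check activation curves first, since a shifted mutant may need a different test voltage.

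Lower affinity usually gives faster loss and slower recovery, but a mutant needing more PIP2 can be slow in both directions, possibly through slower PIP2 exchange. If the assays disagree, take the direction from basal density and kinase rescue, and report the kinetics separately.

If the reviewer insists on an EC50, or you need confirmation, apply roughly 1 to 300 µM diC8-PIP2 to inside-out patches, though that is harder and more expensive. Report any affinity as apparent, because none of these methods separates binding from gating.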